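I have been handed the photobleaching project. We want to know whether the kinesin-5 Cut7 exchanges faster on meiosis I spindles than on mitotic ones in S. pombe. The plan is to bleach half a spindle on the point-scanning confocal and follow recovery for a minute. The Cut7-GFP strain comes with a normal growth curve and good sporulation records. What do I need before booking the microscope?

First I need to know when this fusion actually works. A tagged motor can support growth and sporulation while being partly defective in meiosis I, since abnormal spindles often still deliver spores. Losing Cut7 gives monopolar spindles, so I should expect some meiotic spindles to collapse. A one-minute recording could easily miss that, and I might mistake turnover on a failing spindle for meiotic regulation.

Before bleaching anything, I will film Cut7-GFP and untagged cells with the same tubulin marker, one stack a minute for three to four hours. I need rich-medium mitoses, zygotes, and vegetative cells on the mating pad to reveal any effect of the medium alone. For assembly, metaphase and anaphase separately, I will compare duration, length, velocity and the frequency of monopolar or collapsed spindles. Twenty clean cells would only put defects below roughly 3/20, so I will aim for sixty.

I will bleach only in phases that match the control. If none does, I need another tag, checked the same way.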